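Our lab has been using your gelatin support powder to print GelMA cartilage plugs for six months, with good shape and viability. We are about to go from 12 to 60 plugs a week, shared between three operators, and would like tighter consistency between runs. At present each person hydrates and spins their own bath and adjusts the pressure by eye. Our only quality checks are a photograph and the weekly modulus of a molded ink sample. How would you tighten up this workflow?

Start with one shared bath and a measured flow rate, since those probably account for most operator variation.

- Prepare one bath batch per print day, fixing buffer ratio, hydration time, temperature, spin force and duration.
- Aliquot one ink lot and standardize its time at printing temperature, because GelMA keeps thickening after cooling.
- Adjust pressure until a timed extrusion weighs within 5% of your best runs, and record it.
- Fix the delay before curing, lamp distance and exposure, and check irradiance weekly.
- Measure diameter, height, wet mass and modulus on three printed plugs per run. Prints can be over ten times softer than molded samples and vary more, probably in part because trapped bath particles melt out and leave pores. Check day-one viability per cell batch.

Before scaling, have everyone print six plugs from shared materials. Resolve operator differences, then set provisional limits from the printed plugs and chart every run, keeping the molded sample as your ink control.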